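Variants carried by more than 75% of a population are often dropped from estimates of adaptive evolution. I read today that, without recombination, this can discard the evidence of harmful mutations dragged upward by beneficial ones, making adaptation look greater than it is. What stays with me is that a cautious-looking exclusion can remove something on which the calculation depends.

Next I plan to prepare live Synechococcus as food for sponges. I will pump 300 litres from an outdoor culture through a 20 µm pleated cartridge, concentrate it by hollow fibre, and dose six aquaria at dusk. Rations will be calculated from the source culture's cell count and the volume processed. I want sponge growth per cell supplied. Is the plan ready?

I also have an exclusion between my starting material and my calculation. If it takes wanted material too, everything downstream inherits the error. My cartridge resembles that cutoff in logic only, and here I would overstate the ration. The sponges would be underfed and seem to use their food inefficiently.

So it is not ready. A 20 µm cartridge can leave me just 55–65% of these 1 µm cells, probably because fibres snag them, and pleats offer little protection. I will try 35 µm pleated polypropylene, which can recover over 90%, much like a 5 µm track-etched membrane. Since that is only a starting point, I will compare both in replicate at working flow, counting total cells before and after. I will go coarser if the cartridge falls short, and calculate rations from the cells actually recovered.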